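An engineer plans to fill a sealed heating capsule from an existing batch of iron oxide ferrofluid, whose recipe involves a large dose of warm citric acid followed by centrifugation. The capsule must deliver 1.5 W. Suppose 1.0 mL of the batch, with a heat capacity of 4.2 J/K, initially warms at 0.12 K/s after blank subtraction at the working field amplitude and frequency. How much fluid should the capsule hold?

**Where does the reading come from?** Magnetic particles dissipate field energy and warm the whole sample. Here they deliver 4.2 × 0.12, or about 0.50 W, in one millilitre.

**When would this recipe complicate the calculation?** It matters when judging particles in watts per gram. Often about half the iron in such fluids is nonmagnetic, so dividing by total iron understates their performance.

**Does that affect the capsule?** No particle mass enters this answer, so ordinary calorimetry is enough. Divide 1.5 W by 0.50 W/mL and specify 3.0 mL of this batch.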